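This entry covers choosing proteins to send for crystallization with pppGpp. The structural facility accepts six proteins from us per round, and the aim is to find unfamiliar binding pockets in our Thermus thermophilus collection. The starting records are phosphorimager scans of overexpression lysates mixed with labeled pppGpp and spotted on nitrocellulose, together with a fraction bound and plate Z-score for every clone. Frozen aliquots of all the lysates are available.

A shortlist taken straight from these scores could favor familiar GTPases and omit selective binders obscured by GTP-binding proteins.

1. Check that 100 µM unlabeled GTP lowers empty-vector signal while preserving a known selective binder, because supporting evidence is sparse.
2. Assay every clone with and without that GTP, because competition restricted to hits cannot recover missed proteins.
3. Score plates and conditions separately, accepting Z above 2.5 in either, because GTP also suppresses real dual binders.
4. Confirm binding with purified protein before submission, because narrower spread alone can raise Z.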